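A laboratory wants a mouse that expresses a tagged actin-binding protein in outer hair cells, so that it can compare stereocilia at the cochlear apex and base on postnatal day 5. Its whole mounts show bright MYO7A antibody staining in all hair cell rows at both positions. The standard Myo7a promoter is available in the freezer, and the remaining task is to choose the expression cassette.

Start with what produces each signal. Let C be a cell's canonical MYO7A and A its other isoforms. Antibody staining reflects C + A. The standard promoter comes from around the canonical first exon, so its output roughly follows C alone. Thus, with f = C/(C + A), expected transgene expression scales roughly as f times the antibody signal.

In inner hair cells, f approaches one. In outer hair cells, it falls from about half at the apex to nearly zero at the base. The remainder probably arises from a downstream start, although that is inferred. Bright basal staining is therefore compatible with essentially no transgene. Adding an intron or screening more founders is unlikely to help, because neither supplies the missing regulation.

It follows that the driver must be independent of f. One choice is CAG, a loxP-flanked stop, the tagged coding sequence and polyA, combined with Gfi1-Cre. Myo15-Cre, starting around day 4, leaves little margin.

Test the replacement on day 5. Using fixed imaging settings, measure the positive fraction and tag/MYO6 ratio for each hair cell type in each turn. MYO6 is a suitable denominator because it stays steady along the cochlea.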